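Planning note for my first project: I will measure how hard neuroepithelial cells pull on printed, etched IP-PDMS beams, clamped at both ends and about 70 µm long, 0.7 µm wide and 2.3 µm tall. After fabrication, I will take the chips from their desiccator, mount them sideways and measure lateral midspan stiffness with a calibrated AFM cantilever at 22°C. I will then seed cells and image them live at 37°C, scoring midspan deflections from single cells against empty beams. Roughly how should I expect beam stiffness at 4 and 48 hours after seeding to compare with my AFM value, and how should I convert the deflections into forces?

Your AFM measurement has the right direction and loading point, but it describes a dry beam at 22°C. The beam that the cells pull on will have been warmed and soaked in medium for hours or days.

Warming by 15°C changes an ideal rubber's modulus by only about 5%, and a few nanometres of soft adsorbed protein should add little. Immersion is less predictable. Ordinary PDMS absorbs little water, but yours is an etched photopolymer whose modified surface may hydrate and whose uncured material may leach out. At 0.7 µm wide, the whole beam is close to a surface. Water uptake would tend to soften and swell it, while leaching could shrink and tighten it.

Those length changes matter because the clamps leave the beam nowhere to expand. For your dimensions, a compressive strain of only about 0.03% causes lateral buckling. Assuming IP-PDMS expands roughly like ordinary PDMS, warming on a rigid chip supplies about 0.4%. Tension left by fabrication may absorb that, but then the tension was contributing heavily to your AFM stiffness, and some of it will be lost. Empty beams will reveal drift or buckling, but they can stay straight while their stiffness changes substantially.

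My guess is therefore that the beams will be softer at 4 hours, possibly severalfold, and they need not have the same stiffness at 48 hours. Neither the size nor the direction is secure enough for a correction factor, so using the dry value risks both wrong forces and a spurious time trend.

Calibrate cell-free beams from the same batch by AFM in medium at 37°C, after identical sterilization and coating, at 4 and 48 hours. Cover the full range of deflections your cells produce, since stretching can make the response nonlinear as deflection approaches the beam width. Then convert each midspan deflection using the matching curve, which reduces to force equals stiffness times deflection wherever it is linear.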